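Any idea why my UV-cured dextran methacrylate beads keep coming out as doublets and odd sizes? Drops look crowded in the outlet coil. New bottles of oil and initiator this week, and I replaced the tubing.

Most likely the drops are touching in the coil before they have gelled. Full mergers give oversized beads, and half-cured ones stick as doublets. Any of your three changes could do that, and I'd suspect them in this order:

1. The new oil may be short of surfactant. Check that it is the same grade and whether the old bottle came premixed. Remake it at your usual concentration, typically 2% fluorosurfactant in fluorinated oil or 2–5% Span 80 in mineral oil.

2. The tubing may be different. A wider bore slows the drops and lets them cream or settle together, while a different material may wet or block UV. Match the original bore, length and material, and check for gaps at the connector.

3. The initiator may be curing more slowly, leaving drops tacky for longer. Confirm its identity and concentration, and make a fresh, fully dissolved stock.

To tell them apart, run briefly with the lamp off and collect some drops. Merging points to the oil, bunching without merging to the tubing, and trouble only under UV to the cure. If sizes are already uneven at the junction, look for a leaking fitting.

Meanwhile, add a spacer stream of oil with surfactant after the junction, lengthening the coil to preserve exposure. If the problem persists, swap any remaining old supplies back one at a time.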